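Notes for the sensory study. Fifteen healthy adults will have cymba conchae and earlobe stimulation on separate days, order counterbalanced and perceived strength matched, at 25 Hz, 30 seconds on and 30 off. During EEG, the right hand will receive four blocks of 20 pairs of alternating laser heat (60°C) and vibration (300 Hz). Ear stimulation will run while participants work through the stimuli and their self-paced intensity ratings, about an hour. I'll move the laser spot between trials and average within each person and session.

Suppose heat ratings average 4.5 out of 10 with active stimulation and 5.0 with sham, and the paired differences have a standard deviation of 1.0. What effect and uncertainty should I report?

I should report that heat ratings were 0.5 points lower with active stimulation than with sham, with a 95% confidence interval for active minus sham of about −1.05 to +0.05 points. The paired test gives t(14) = −1.94, with a two-sided p of about 0.07, and the standardised paired effect is 0.5 in magnitude.

The sample size is the fifteen participants, since trials are averaged within each session. The standard error is 1.0 divided by the square root of 15, or 0.26. Multiplying by the critical t value of 2.145 gives a margin of 0.55.

Self-paced ratings mean that stimulation time will vary a little, so could the two conditions receive different exposures? That would require people to rate consistently faster in one condition, and by enough to alter their pain. Even a one-second difference on each of 160 ratings amounts to under three minutes in about an hour. Each person also brings their own pace to both sessions, receives the same number of stimuli and feels matched ear stimulation, while counterbalancing spreads practice effects evenly. Session length gives me no reason to adjust the estimate.

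I will describe the result as an estimated half-point reduction, about 10% of the sham rating, which falls short of conventional significance. The data are compatible with anything from essentially no effect to a reduction of about one point.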